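"The bacteria tolerate this antibiotic" is the hasty verdict when treatment fails on catheter tubes implanted under mouse skin. Yet the drug can work when the tubes are split open, probably because intact ones become plugged with tissue.

Similarly, gut tissue containing the bacterial fibre curli can lack its expected blot band after one acid treatment, possibly because debris stops the acid from freeing its subunits. Both negatives may reflect a target that was never reached.

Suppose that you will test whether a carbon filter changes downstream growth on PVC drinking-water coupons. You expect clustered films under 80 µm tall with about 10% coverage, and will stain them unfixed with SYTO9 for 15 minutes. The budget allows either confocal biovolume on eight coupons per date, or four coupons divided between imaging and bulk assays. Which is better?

Here too, an agent has to get past an obstacle.

| Agent | Suspected obstacle | False reading |
|---|---|---|
| Antibiotic | Tissue plug | Drug inactive |
| Acid | Tissue debris | Curli absent |
| Dye | Cluster exterior | Growth stopped |

The heavier film would be undercounted more, masking the filter's effect, and extra coupons would only repeat the error.

Choose the divided coupons. Even at this height and coverage, clusters can stain only superficially, probably because dye enters poorly, and four- to tenfold growth can leave biovolume unmoved. Look for hollow clusters in XZ and YZ views of one piece. Sonicate the other for three minutes, scrape and rinse, and measure cell counts and intracellular ATP. If these rise while hollow clusters give flat biovolume, assess the filter by counts and ATP.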